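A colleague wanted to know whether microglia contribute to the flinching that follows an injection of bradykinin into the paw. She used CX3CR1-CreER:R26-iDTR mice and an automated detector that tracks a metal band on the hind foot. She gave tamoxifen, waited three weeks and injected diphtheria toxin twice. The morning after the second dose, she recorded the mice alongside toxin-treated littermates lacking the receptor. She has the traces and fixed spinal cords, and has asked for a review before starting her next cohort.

The recording day needs to change. Her three-week wait protected blood monocytes and paw skin macrophages, but the toxin still kills resident macrophages in the dorsal root ganglia (DRG). These can promote pain too. Her mice probably lacked both populations that morning, so any drop in flinching could overstate the role of microglia by an unknown amount. Automated scoring cannot tell the two losses apart.

The next cohort should run as follows.

1. Give four intraperitoneal tamoxifen doses of 150 mg/kg, 48 hours apart. After at least three weeks, give two toxin doses of 50 µg/kg, also 48 hours apart.
2. Call the last toxin dose day 0, and both inject bradykinin and record on day 3. DRG macrophages should have regained their numbers by then, while spinal microglia stay largely absent through day 4.
3. Pilot this timing first, because the evidence for it is thin. Take about six mice before toxin and on each of days 2, 3 and 4. Count Iba1-positive cells in dorsal horn and lumbar DRG, and F4/80-positive cells in paw skin.
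4. Divide each density by its control value. Adopt the earliest day with DRG and skin ratios near one and a low spinal ratio.
5. Check that rotarod performance and uninflamed mechanical and thermal thresholds match those of the toxin-treated littermates.
6. Stain cord, ganglia and skin from the recorded animals. Cord alone cannot reveal what else was lost.

Adding a formalin experiment would not replace the staining, since macrophage depletion can also reduce the second phase while sparing the first. Intraperitoneal clodronate is no automatic control either, as it can leave DRG macrophages in place.

Her report should acknowledge that repopulated macrophages may function abnormally and that brain microglia are also removed. Extending the schedule to von Frey hypersensitivity would be an extrapolation, and a model lasting days would need a complementary method.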